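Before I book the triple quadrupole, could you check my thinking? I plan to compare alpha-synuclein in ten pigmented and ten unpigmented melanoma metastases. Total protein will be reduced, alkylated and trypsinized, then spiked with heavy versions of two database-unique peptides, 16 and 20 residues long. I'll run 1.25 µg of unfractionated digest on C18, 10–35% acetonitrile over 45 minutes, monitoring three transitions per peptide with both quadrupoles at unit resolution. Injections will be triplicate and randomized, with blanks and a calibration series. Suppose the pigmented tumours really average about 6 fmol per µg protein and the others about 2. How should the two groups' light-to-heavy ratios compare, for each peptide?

I start from what this method was built for: soluble protein digests in which the target is released consistently and its transitions stand above background. Tumour digests are complex, so I first wonder about co-eluting peptides. The loads here are about 7.5 and 2.5 fmol, normally comfortable for a triple quadrupole. To compress threefold to twofold, interference would need to add the equivalent of 2.5 fmol to both groups. Doing that at the right retention time, with the right proportions across three transitions, for both peptides, is improbable. Comparing light and heavy transition ratios would expose an isolated offender.

Melanin is the less usual ingredient. It can bind protein and bias colorimetric protein assays, and standards added after digestion correct neither, although they do correct ion suppression. Erasing the difference would require a selective two-thirds loss or a threefold protein overestimate in pigmented samples. I think that unlikely in clarified extracts, and similar total peptide signals would reassure me about loading.

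With equal heavy spikes, I expect the pigmented group's mean light-to-heavy ratio to be about three times the unpigmented group's for each peptide. Absolute ratios may differ between peptides because of digestion yield, but the fold difference should agree. I would book the instrument.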